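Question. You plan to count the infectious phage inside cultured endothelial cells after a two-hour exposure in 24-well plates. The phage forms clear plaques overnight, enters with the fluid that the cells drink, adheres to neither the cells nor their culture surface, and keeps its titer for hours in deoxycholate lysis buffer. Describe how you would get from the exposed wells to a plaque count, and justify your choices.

Model answer. Detergent damage to the phage is the obvious concern, but this one is stable in the lysis buffer.

A subtler issue is that entry will be inferred from everything recovered with the cells. Such totals run high whenever material stays on the outside through the washes. With a phage that binds polysialic acid, for example, even acid can leave surface particles that form plaques, so one displaces them with soluble polysialic acid and subtracts the titer of unlysed cells.

That error requires attachment, however, and this phage sticks to nothing in the well. Particles that have not entered are simply suspended in the medium and leave with it, so a stripping agent or competitor would have nothing to do.

I would therefore remove the medium, wash thoroughly with PBS, collect and count the cells, and lyse them in deoxycholate. I would then titer serial dilutions and report infectious phage per cell at two hours.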